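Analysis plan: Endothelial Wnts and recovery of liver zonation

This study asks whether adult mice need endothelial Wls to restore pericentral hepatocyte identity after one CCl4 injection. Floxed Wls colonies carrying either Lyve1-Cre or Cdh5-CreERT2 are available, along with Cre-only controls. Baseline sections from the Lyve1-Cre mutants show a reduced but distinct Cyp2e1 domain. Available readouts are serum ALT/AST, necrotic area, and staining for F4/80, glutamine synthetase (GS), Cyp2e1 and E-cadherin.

Hepatocytes can stain for Cyp2e1 and still survive CCl4. Mice lacking endothelial Wls at dosing may sustain no detectable injury, leaving no repair to analyze, while other zonation mutants show reduced or unchanged damage. Initial injury will therefore be measured directly.

**Design.** The repair analysis will use Cdh5-CreERT2 mutants and Cre-only controls given CCl4 on day 0, followed by three consecutive daily tamoxifen doses. Each genotype will have a tamoxifen-treated baseline group without CCl4.

**Initial injury.** We will compare day 2 ALT/AST rises, supported by histology and perivenous F4/80 on days 3–5. Marker loss will not count as injury. Unless damage is comparable, later differences will not be assigned to repair alone.

**Recovery.** GS, Cyp2e1 and E-cadherin domains will be assessed against each genotype's baseline on days 5, 7 and 15. We expect controls to approach normal by day 7 and mutants to remain abnormal on day 15.

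**Limits.** Prior evidence is scant, so a pilot with an earlier bleed will come first. This driver cannot distinguish sinusoidal from central vein Wnt sources.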